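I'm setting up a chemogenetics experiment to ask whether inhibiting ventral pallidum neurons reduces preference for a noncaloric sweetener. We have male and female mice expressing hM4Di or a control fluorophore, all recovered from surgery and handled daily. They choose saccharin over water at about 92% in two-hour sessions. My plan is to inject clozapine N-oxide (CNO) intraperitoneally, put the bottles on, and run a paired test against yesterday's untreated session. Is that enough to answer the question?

That paired test could credit your neurons with a drop produced by the injection. Mice unfamiliar with intraperitoneal injections can drink extra water afterward, even when they are well handled and receive only saline. Preference is 100 × saccharin / (saccharin + water), so it falls even if saccharin drinking is untouched. Purely as arithmetic, 1 mL of saccharin gives 91% alongside 0.1 mL of water, but 67% alongside 0.5 mL. Your fluorophore controls could reveal such a shift, but it might still obscure the effect you want.

Set aside around two weeks and do the following.

1. Measure each fluid over three or four uninjected sessions to establish normal ranges. Deduct the loss from bottles on an empty cage, since drip can rival true water intake.

2. Inject the CNO vehicle immediately before a session every single day, through to the day before CNO. Use actual injections and leave no gaps. On an every-other-day schedule the extra drinking can keep recurring, while daily repetition tends to reduce it within several sessions.

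3. Wait for water intake after injection to come down. I would ask for three straight sessions with water and preference in the normal ranges, although that threshold has not been validated. Add days if needed. Don't be reassured by constant saccharin intake, constant total intake or a normal day without injection.

4. Make the final vehicle sessions your baseline. On test day, run a vehicle group alongside CNO, and keep your fluorophore controls.

5. Analyze the two volumes first. If water goes up everywhere, including after vehicle, habituate more and retest. Don't claim reduced reward from a lower percentage when saccharin intake is unchanged.

This advice rests on limited evidence from males drinking strong sucrose. Stress is a likely but unconfirmed explanation, and the number of injections may matter as well as their spacing. Saccharin and females may behave differently, so use your first vehicle sessions to measure the response in each sex.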